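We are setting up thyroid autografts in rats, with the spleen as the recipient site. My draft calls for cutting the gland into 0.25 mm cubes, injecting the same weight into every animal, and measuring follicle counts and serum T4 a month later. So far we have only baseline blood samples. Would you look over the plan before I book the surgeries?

Your 0.25 mm cubes would consist mostly of tissue lying close to a cut. For width d and damage depth t, the intact fraction is about (1 − 2t/d)³. Assuming t is 0.05 mm, roughly a fifth stays intact, against nearly two thirds at 0.7 mm. This model is untested, but it may explain why finely minced thyroid vanishes from mouse spleen while 0.5–0.7 mm pieces persist. Perfusion there returns in around two days, which probably limits the harm from hypoxia.

Rats may differ, and even mouse results are mixed across laboratories, so check size directly:

1. Find the largest piece you can deliver without troublesome bleeding. Start at 0.7 mm through 20G, since soft tissue deforms through the 0.6 mm bore.
2. Compare 0.25 mm, 0.5 mm, and your largest safe size at equal total mass. Keep the needle constant where possible, so injection damage does not confound the comparison.
3. At four weeks, measure T4 and examine sections every 50–75 µm for colloid, intact epithelium, and necrosis.

Adopt the safe size that preserves the most functioning tissue.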